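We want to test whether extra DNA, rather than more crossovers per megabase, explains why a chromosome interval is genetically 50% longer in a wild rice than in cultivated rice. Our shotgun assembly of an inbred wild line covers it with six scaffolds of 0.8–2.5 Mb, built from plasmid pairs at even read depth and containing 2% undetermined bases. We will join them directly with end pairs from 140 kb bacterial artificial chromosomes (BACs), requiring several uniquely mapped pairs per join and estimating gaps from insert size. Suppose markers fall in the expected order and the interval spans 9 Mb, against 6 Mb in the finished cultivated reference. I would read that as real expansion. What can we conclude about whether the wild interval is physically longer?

The 9 Mb figure is the sum of assembled sequence and estimated gaps, so the issue is whether either could supply 3 Mb that is absent from the chromosome.

The gaps cannot. Six scaffolds need five joins, and each is bridged directly by clones of about 140 kb. Together the joins can contribute no more than roughly 0.7 Mb. Undetermined bases add about 0.18 Mb. Even if all of that length were spurious, more than 8 Mb would remain.

Sequence could instead have been counted twice, as happens when two haplotypes assemble separately. However, the line is inbred, and megabases of such duplication would show as stretches of half depth, whereas coverage is even. Large hidden overlaps between scaffolds would also conflict with uniquely mapped end pairs at the joins. Collapsed repeats would shorten the wild assembly, understating any expansion.

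Another possibility is that DNA from elsewhere has been included. A chimeric BAC could make one false link, but several unique pairs are very unlikely to agree on it. A foreign block within a scaffold would need false joins both into and out of it while preserving marker order, and such errors would have to total over 2 Mb to erase the difference. That is remote. The cultivated reference is finished, so missing sequence on that side is no plausible explanation either.

Given the supposed result, I would accept that the wild interval is physically longer, by about 2 to 3 Mb. A physical ratio near 1.5 matches the genetic ratio, implying similar average crossovers per megabase, although it does not locate those crossovers or distinguish wild gain from cultivated loss. The joining should proceed as planned, and that outcome would support extra DNA as the explanation without requiring a higher average crossover rate.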